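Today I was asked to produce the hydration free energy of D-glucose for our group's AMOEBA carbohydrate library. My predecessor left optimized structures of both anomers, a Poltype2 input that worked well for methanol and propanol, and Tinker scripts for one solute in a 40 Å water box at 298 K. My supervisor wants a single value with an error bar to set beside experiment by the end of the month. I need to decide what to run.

Most people would reuse the alcohol input unchanged, and I am tempted. But that recipe normally multiplies hydroxyl oxygen quadrupoles by 0.7 or 0.6. Those quadrupoles help represent the lone pairs, so every hydroxyl on glucose would bind water too weakly. I would end up some 4–6 kcal/mol less negative than the commonly quoted −25.5, however long I sampled. My plan is therefore as follows.

1. I will generate multipoles for each anomer in Poltype2 with grid-based distributed multipole analysis, since my expectations would need rechecking under another scheme.
2. I will keep the oxygen quadrupoles at full strength and add no hydrogen scaling. This choice matters more than anything below.
3. I will read the final file against the unscaled values. If a factor of 0.7 slipped in, I will divide every component of the affected quadrupoles by 0.7. The ring oxygen hardly affects the answer, so the hydroxyls get my closest attention.
4. I will calculate ΔG(hyd) = ΔG(elec, vacuum) − ΔG(elec, water) − ΔG(vdW, water), with each term defined as turning that interaction off.
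5. I will use three replicates for the uncertainty, because bootstrapping would understate it.
6. I will weight the results 36% α and 64% β. On its own, β should be around −26 kcal/mol.

Agreement will not prove much alone, because glucose barely evaporates and its reference value is uncertain. I will also look for about 11 hydrogen bonds to water, counting donor–acceptor distances within 3.5 Å and angles above 145°. Donor lifetimes should be near 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration-shell structure is too insensitive to help.

I will label the library entry for use up to about 0.5 mol/kg. In syrups these parameters make diffusion even more sluggish than the scaled ones do, a cost I accept here. Our methanol and propanol entries keep their scaling.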